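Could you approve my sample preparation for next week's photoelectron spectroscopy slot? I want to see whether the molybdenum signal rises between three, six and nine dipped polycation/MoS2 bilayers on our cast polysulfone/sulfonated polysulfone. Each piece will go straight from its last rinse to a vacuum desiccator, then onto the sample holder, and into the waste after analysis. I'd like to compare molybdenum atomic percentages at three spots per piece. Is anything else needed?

Go ahead with the preparation you describe. These multilayers can partly peel when a finished, never-dried coating is put in water, which is why filtration membranes get a brief drying at 60 °C before immersion. Your pieces pass from the final rinse to vacuum and never enter water again, so that problem has no opportunity to arise, whatever makes the oven treatment work. Desiccate and mount them, collect the three spots with the same acquisition settings, and plot mean molybdenum atomic percentage and its spread against bilayer number.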